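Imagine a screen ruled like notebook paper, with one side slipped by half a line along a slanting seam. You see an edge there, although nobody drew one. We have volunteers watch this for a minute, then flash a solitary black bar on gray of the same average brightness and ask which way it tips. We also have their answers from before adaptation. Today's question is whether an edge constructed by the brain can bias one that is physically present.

A psychophysicist would notice at once that the ruling disappears when the bar arrives. Those lines are irrelevant to the task, yet aftereffects weaken when the surroundings change, perhaps because adaptation is tied to its context. Equal brightness does not prevent this. If we found nothing, we could not infer separate mechanisms.

So give the bar its own notebook paper. Use the same window and field luminance, and rules of the same direction, thickness, spacing and luminance. Undo the slip, set the rules midway between their earlier positions, and lay the bar on top. Also try rules that end raggedly short of the bar, in case crossings matter.

For comparison, use plain gray and short perpendicular strokes at equal mean luminance. On each background, find the angle that looks upright with and without adaptation, and subtract. Then compare those shifts in the same people.

Expect more transfer on the ruled page, though far less than one real bar gives another. Few observers have been tested this way, so measure the advantage yourselves.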